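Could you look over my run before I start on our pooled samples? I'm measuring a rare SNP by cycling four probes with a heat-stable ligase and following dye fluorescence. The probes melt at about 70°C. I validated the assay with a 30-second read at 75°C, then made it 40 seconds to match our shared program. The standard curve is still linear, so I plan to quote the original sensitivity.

That figure could overstate your sensitivity about threefold. Ligase seems to keep making false product during the read, even above the probes' Tms, and linearity won't expose it. Return to 30 seconds, or less if readings stay reliable, and shorten one probe on each strand to a Tm of 65–67°C.

The effect's size isn't well established, so rerun standards with about 25 wild-type samples. Subtract three standard deviations from the wild-type mean Ct for detection, or ten for quantification, and convert those cutoffs to frequencies on your new curve.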